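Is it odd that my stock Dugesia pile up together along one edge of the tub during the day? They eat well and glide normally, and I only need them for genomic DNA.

No, that's normal. Dugesia avoid light, like resting against edges and tend to gather in groups during the day. Since yours eat and glide well, go ahead and use them. Just starve them for one to two weeks and rinse them well before extraction, so that DNA from their food doesn't end up in your prep.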